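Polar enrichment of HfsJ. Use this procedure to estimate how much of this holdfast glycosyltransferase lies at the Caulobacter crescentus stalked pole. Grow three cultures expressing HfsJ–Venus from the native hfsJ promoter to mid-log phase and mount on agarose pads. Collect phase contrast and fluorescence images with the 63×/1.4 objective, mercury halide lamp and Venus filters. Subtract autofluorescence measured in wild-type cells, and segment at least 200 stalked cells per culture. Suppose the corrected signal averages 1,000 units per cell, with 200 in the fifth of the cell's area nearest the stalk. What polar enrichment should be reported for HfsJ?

Let's sketch a stalked cell and shade the fifth of its area nearest the stalk. That region holds 200 of 1,000 units, so we have 20% of the signal in 20% of the area. The remainder holds 800 units in 80% of the area, which is exactly the same density.

Could shape or blur be hiding a polar pool? The rounded tip is thinner than the middle, but for a cell roughly 2.5 by 0.7 micrometres, the end fifth of the projected area still holds about 19% of the volume. Correcting for that would move our ratio only to about 1.05. Our optics blur over roughly a quarter of a micrometre, while the shaded region is about half a micrometre long. Some light will spill out, but a substantial focus would still raise the regional signal. To conceal even twofold enrichment, we would need to lose or misassign at least half the polar light, which is unlikely with sensible outlines.

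We should also remember that we are watching Venus. If the tag were extensively clipped off or disrupted targeting, a polar protein could look diffuse. Nothing given points to either, and the native promoter makes it less likely that excess fusion is swamping polar sites. An anti-GFP blot and restoration of holdfast production in an hfsJ deletion would support the reporter, but an even signal is no reason in itself to distrust it. An enzyme making holdfast precursors need not sit where the finished material is exported.

So we report a polar enrichment of (200/1,000)/0.20 = 1.0-fold, meaning no detectable enrichment of HfsJ–Venus at the stalked pole in these mid-log cells. About 20% of the signal lies in the polar fifth, just as we would expect from an even distribution.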